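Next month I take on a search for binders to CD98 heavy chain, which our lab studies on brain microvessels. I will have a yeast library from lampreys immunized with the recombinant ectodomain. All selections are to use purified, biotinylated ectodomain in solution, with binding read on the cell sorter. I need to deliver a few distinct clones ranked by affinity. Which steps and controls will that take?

Lamprey receptors and a brain endothelial target bring one concern to mind. Libraries raised and sorted against microvessel membranes can enter cell panning with about threefold higher recovery on decellularized matrix than on cells, unnoticed by an irrelevant-clone control. With such a pool, I would subtract on matrix each round.

Here, though, the only antigen is a purified protein in solution. The yeast never encounter tissue membranes, deposited matrix or a decellularized plate, so that kind of capture cannot occur. A standard selection fits.

1. I will grow and induce enough yeast to cover the library's diversity about tenfold, and confirm display by staining the epitope tag.
2. I will wash them in PBS with BSA and incubate them with biotinylated ectodomain, allowing enough volume to keep antigen in excess and enough time to approach equilibrium.
3. After a cold wash, I will stain with fluorescent streptavidin and label the display tag in a second color.
4. Alongside, I will run unstained yeast, single-color samples, the library without antigen, and an irrelevant clone with antigen. These establish compensation, reagent binding and background.
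5. I will sort yeast positive for both display and antigen, gating generously at first so that rare clones survive.
6. I will regrow, reinduce and repeat with less antigen. Alternating streptavidin with an anti-biotin antibody will discourage clones that recognize a detection reagent.
7. Once a clear antigen-dependent population appears, I will plate it, sequence single colonies, and retest the distinct clones against the ectodomain and an unrelated biotinylated protein.
8. I will titrate the specific clones and fit binding curves to rank their apparent affinities.

Those controls cover what the yeast will actually meet in the tube. I will order the antigen, reserve the sorter and run the ordinary selection without matrix plates.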